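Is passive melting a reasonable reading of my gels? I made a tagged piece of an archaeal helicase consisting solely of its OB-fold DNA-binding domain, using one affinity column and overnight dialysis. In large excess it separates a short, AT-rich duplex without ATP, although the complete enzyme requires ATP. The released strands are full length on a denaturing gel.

Yes, it is. Co-purified nucleotide can mislead you when a truncation keeps the RecA-like motor, which may bring its own fuel through dialysis. Your piece contains only the OB fold and has no ATPase site, so further dialysis to deplete nucleotide would serve no purpose.

Intact products argue against a nuclease, and a single-strand binder can capture strands as a weak duplex frays. Confirm this in the usual way by checking that separation follows single-strand binding across a protein titration and declines with a more stable duplex. Include a tag-only control.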